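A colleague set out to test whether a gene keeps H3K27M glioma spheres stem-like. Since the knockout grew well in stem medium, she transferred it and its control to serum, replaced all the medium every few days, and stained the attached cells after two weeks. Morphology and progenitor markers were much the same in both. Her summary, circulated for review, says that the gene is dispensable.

The conclusion is premature, because the experiment ended before controls could recover from serum-induced death and form new spheres. She should repeat it in flasks, saving the floating cells at every feed, and make the sphere count at four to five weeks her primary result. Cultures that match at two weeks can diverge completely by then. Spheres also need their own marker analysis, as the attached controls she stained may have silenced the gene. Should controls produce no spheres over a few months, the readout leaves the gene's role unresolved.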